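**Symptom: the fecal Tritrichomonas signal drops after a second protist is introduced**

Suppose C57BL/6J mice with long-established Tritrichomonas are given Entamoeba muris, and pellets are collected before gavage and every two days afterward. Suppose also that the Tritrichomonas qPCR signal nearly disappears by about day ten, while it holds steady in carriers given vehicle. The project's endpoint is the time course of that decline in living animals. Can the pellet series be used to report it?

**Assessment.** Yes. Fecal qPCR is suitable for following this collapse.

Feces mislead in a different design. Four weeks after the two protists are given simultaneously, cecal Tritrichomonas is reduced although fecal copies are not, and ileal tuft cell transcripts follow the cecal burden. Interpreting those transcripts calls for cecal contents.

Here the amoeba is added to an established population, and the loss is plainly visible in the pellets. A near disappearance within about ten days is the expected behavior, and your endpoint is the decline itself.

**Procedure.**

1. Keep each mouse's samples separate, and store and process all time points alike, so that every animal can be compared with its own baseline.
2. Suspend about 150 mg of feces in 1.5 mL of stool lysis buffer, recording the actual mass.
3. Bead-beat for 30 seconds, heat at 95°C for five minutes, bead-beat again and purify the DNA. Include an extraction blank.
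4. Measure the concentration of purified Tritrichomonas 18S amplicon. Calculate standard copies/µL as (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs).
5. Dilute the standard from 10⁷ copies to one, and run it with the samples and a no-template control. Put vehicle and amoeba samples on the same plates, so that a poor run cannot pass for a biological loss.
6. Express the results as copies per unit mass of feces, without converting them to organisms. Record samples that fail to amplify as below detection, which is not proof of clearance.
7. Plot copies against days since gavage for every mouse, with the vehicle group alongside.

**Resolution.** Cecal contents are cheap to save if a necropsy is scheduled later, but this question needs no extra animals or terminal sampling. Continue with the pellets and report the time course as a collapse of fecal Tritrichomonas after the addition of E. muris.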